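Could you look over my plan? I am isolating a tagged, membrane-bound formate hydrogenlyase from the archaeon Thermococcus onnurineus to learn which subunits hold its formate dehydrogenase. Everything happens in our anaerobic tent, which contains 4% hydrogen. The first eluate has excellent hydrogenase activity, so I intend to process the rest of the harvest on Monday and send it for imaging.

A rushed scale-up could give you a fine structure with no formate dehydrogenase in it. The E. coli counterpart stays active when purified under hydrogen yet sheds nearly all of that subunit, whereas air damages its [NiFe] site but preserves some binding. Your enzyme may differ, so divide one cell batch between tent and open bench, matching lysis and buffers. After gel filtration, compare the ratio of dehydrogenase to tagged subunit. Image whichever retains more, even if it is less active, and disclose any air exposure.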